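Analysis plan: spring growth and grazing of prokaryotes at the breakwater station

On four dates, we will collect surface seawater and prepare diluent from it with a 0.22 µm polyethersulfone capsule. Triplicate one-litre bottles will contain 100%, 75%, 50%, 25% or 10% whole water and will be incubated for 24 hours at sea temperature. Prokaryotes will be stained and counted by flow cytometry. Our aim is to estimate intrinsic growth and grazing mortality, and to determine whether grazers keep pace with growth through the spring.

Expected starting abundances will include the cells supplied by the diluent, since roughly a tenth of coastal prokaryotes pass this pore size. We will use N₀ = N × [D + (1 − D) × f], where N is whole-water abundance, D is the whole-water fraction and f is the fraction passing. Our planning value is 0.12, with a range of 0.09-0.15 for polyethersulfone. The five treatments should therefore start near 100%, 78%, 56%, 34% and 21% of N.

The planning value has a limited basis, and passage varies with membrane material. On every date we will measure f as filtrate count divided by whole-water count, using the actual capsule and filtration volume. The cytometer threshold will be set to include small, dim cells with low nucleic acid content. Filtrate counts represent real cells and will not be subtracted as blanks.

Every bottle will be counted at time zero and checked against the formula. Net growth will be k = ln(Nₜ/N₀)/t, calculated from measured counts. Using D × N instead would add about 0.3 per day at 25% whole water and 0.7 at 10%, while leaving undiluted bottles unchanged. This would steepen the fitted line and exaggerate both rates.

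For each date, we will fit k = µ − gD, keeping D as relative grazer abundance. We will report growth µ, grazing g and their difference with confidence intervals. A difference near zero will indicate that grazing roughly balances growth.

Filtrate-only bottles will be incubated alongside the series to show whether passing cells multiply. Filtrate is enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so the most dilute bottles will hold a shifted community, which we will note as a limitation. If cleaner diluent is needed, we will try a 0.1 µm filter and recount, because some bacteria pass that too.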